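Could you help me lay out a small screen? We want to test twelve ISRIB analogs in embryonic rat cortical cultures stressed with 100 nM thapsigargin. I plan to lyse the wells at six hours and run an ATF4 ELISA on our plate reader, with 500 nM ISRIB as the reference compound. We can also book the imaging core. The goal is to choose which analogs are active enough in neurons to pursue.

Add a protein synthesis readout before you rank anything. Under your conditions, ISRIB itself partly rescues neuronal translation without appreciably reducing ATF4 in whole-culture lysates. Your reference could look blank by ELISA, and you would discard any analog that behaves like it.

Begin with a pilot of vehicle, thapsigargin, and thapsigargin plus ISRIB, because reports from different labs disagree and you need to know your own neurons' behavior. On one plate, follow five hours of treatment with a 30-minute pulse of 50 µM homopropargylglycine in methionine-free medium. Attach a fluorophore by click chemistry and have the core image individual neurons. On a sister plate, measure ATF4 at six hours. Lysates include non-neuronal cells, so use nuclear staining with MAP2 for a neuron-specific value.

For a control that lowers ATF4, include stressed wells with the PERK inhibitor GSK2606414 at 2 µM, but keep ISRIB as the benchmark for its analogs.

Then run all twelve through both assays, and advance those that restore neuronal synthesis, including any that leave ATF4 high.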